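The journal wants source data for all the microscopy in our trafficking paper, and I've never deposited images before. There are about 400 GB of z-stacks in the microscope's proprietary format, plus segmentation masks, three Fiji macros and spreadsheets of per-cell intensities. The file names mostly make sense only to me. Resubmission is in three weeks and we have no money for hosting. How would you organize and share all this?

I'd deposit everything in EMBL-EBI's BioImage Archive, which is free, handles datasets this size and accepts proprietary formats. Zenodo's standard 50 GB limit makes it better for just the macros and spreadsheets, should you want a separate DOI for those.

- This week, register and organize a copy of the data by figure, condition and replicate, keeping raw images and masks separate. Keep the native files, which preserve acquisition metadata, and export OME-TIFF only if Bio-Formats can't open them.
- Leave the file names alone, since renaming can break macros and multi-file datasets. Explain them in the archive's required file list, with one row per file giving figure panel, strain or cell line, treatment, replicate, channels, voxel size and, for masks, the source image.
- Export the spreadsheets as CSV with image and cell identifiers, and write a README covering the microscope, Fiji version, macro order, settings and exclusions.
- Start uploading by FTP or Aspera early in week two. The transfer takes about nine hours at a sustained 100 Mbit/s, but allow several days for retries and processing.
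- In week three, put the accession in your data availability statement, arrange reviewer access and send the journal the values behind each graph.

Before uploading, ask a labmate to reproduce one panel using only the README. That will expose most of the gaps.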